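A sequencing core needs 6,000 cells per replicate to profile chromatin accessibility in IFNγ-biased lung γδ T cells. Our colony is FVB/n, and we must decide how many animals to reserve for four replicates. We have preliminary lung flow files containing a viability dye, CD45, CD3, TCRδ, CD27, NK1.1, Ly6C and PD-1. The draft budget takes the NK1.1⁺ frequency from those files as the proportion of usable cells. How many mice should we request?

The animal number depends on which gate contains the intended cells, so derive that first.

Each subset contributes to a gate in proportion to its abundance multiplied by its chance of staining positive. Within an NK1.1⁺ gate:

CD27⁻ to CD27⁺ ratio = starting ratio × (NK1.1⁺ rate in CD27⁻ cells ÷ NK1.1⁺ rate in CD27⁺ cells).

In C57BL/6J, the multiplier is below one, and the gate enriches IFNγ-biased CD27⁺ cells. In FVB/n, it is above one. Lung already starts with a CD27⁻ majority, largely IL-17-biased Vγ6⁺ cells, so your libraries would probably describe mostly IL-17-biased chromatin. Build the budget as follows.

1. Gate live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes.
2. Display NK1.1 against CD27, ideally alongside C57BL/6J lung. The reversal has a small evidence base and deserves checking in your colony.
3. Define CD27⁺ cells with a fluorescence-minus-one control, and accept them at every NK1.1 level. Demanding both markers costs cells without a demonstrated benefit.
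4. Run a pilot sort, saving CD27⁻ cells for comparison. Check that few collected CD27⁺ cells are CD3-bright and PD-1-high, which suggests Vγ6⁺ carryover.
5. Stimulate aliquots of both fractions for three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A. Expect enrichment only, since some CD27⁻ cells also express Ifng.
6. Calculate mice per replicate as N ÷ (Y × f), rounded up. N is the required cell number, Y is the sorted γδ yield per mouse, and f is the CD27⁺ fraction. Use roughly 5,000 for Y until you have your own figure.
7. Multiply by four independent pools, and add animals for the pilot and handling losses.

If f were 0.2, for example, 6,000 ÷ 1,000 would give six mice per replicate, or 24 before those allowances. Add a Ly6C gate only after validating it, and then recalculate f.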